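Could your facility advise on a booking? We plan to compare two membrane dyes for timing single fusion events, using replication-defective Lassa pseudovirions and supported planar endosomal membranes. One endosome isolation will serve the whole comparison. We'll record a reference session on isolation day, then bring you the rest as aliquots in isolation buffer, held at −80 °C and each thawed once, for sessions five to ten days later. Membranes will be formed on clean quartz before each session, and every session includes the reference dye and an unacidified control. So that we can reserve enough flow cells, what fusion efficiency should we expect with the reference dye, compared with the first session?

Using one isolation removes variation between preparations, and five to ten days at −80 °C should cause little chemical deterioration. Single thaws avoid cumulative damage, and clean quartz deals with carryover. That leaves one difference built into the design, which is that your first session uses endosomes that have never been frozen.

Lassa fusion depends on what the virus meets on the luminal face, particularly LAMP1 and late endosomal lipids. The endosomes therefore have to reach the support and open into a continuous membrane with that face accessible. Freezing can rupture them, after which they may reseal with mixed orientation, lose their lipid asymmetry or aggregate. Aggregates may wash away, while small fragments may be favoured in covering the surface. You could get a convincing membrane that binds particles but supports much less fusion, even with all its protein intact.

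Would the buffer prevent this? Sucrose, if present, gives some protection, and many membrane preparations freeze well enough for binding or enzyme assays. Those uses generally ask less of membrane organisation than yours does, however. Your unacidified control will reveal spontaneous dye transfer, and the reference dye will reveal a decline, but neither will recover the missing events. The remaining events might also have different kinetics, which matters for a timing comparison.

I would expect lower efficiency than in the first session, possibly too low to be useful, with the loss arising at freezing and changing little between days five and ten. I'm only moderately confident of that, and can't give you a defensible percentage to multiply flow cells by. I would book both dyes side by side on fresh material, on isolation day. On that day, also freeze and thaw one aliquot and run it with the reference dye, keeping the later bookings provisional until it shows comparable efficiency and timing.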